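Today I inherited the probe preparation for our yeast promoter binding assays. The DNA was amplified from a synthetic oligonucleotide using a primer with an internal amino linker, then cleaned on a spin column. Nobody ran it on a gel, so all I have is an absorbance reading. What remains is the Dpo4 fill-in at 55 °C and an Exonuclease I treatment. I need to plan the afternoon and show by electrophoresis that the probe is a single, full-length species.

Exonuclease I can remove a primer only while it is single-stranded. At 37 °C, primers can pair through short matches that would melt at 55 °C, and Dpo4 is still active enough to extend those pairs. If I digest in the fill-in mixture, I may trade free primers for duplex dimers that resist the nuclease and can follow my probe through a column. I cannot assume digestion will be faster.

Absorbance does not tell me whether primers remain, and the first column is no guarantee. My plan is as follows.

1. I will examine the PCR product by denaturing PAGE with SYBR Gold. Only if primers are undetectable will I digest directly in the fill-in reaction.
2. If I see primers, or cannot run the gel, I will column-purify as soon as the 55 °C incubation ends. This matters most, because primers cannot be extended once polymerase and dNTPs are gone. A quick heating step would not disable thermostable Dpo4.
3. I will bring the eluate to 1X ThermoPol buffer to supply magnesium, and save an aliquot.
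4. To the cooled sample I will add 0.5 µl of Thermolabile Exonuclease I per 100 µl, then incubate for 4 minutes at 37 °C.
5. The tube will wait on ice until the block reaches 80 °C, then go in for 1 minute.
6. I will finish with a column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.
7. I will run the saved aliquot beside the finished probe on native and denaturing gels. A new band between primer and probe would suggest dimers, calling for gel purification or a fresh preparation. More nuclease is unlikely to help.

My oligonucleotide template suits this route, whereas a plasmid would survive digestion. The precaution rests on limited qualitative observations with no known safe primer level, so I will let those last gels decide whether the probe is ready.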